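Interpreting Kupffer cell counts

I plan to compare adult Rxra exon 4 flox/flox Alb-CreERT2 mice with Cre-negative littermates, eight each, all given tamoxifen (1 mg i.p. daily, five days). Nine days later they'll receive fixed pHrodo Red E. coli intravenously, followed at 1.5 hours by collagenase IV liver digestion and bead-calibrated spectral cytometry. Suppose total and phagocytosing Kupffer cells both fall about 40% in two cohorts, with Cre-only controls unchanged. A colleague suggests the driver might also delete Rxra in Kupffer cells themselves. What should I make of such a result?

I'll follow a Kupffer cell through the experiment. During the five injections it sees tamoxifen, but deletion also requires CreERT2, and its albumin promoter is essentially silent. It may swallow hepatocyte debris containing Cre, but that goes to lysosomes for degradation. Any fleeting embryonic promoter activity would have occurred without tamoxifen. To explain a 40% loss directly, deletion would have to reach roughly 40% of Kupffer cells even if every affected cell disappeared, which is far beyond plausible leakage. A faint recombined band from sorted cells would more likely be engulfed or contaminating hepatocyte DNA.

Over the next nine days, the cell keeps its own Rxra while its neighbours lose RXRα and change their lipid, bile acid and secreted protein output. Kupffer cells depend on their local niche, so that is a credible route to fewer cells. Tamoxifen exposure is matched, and the Cre-only controls argue against Cre toxicity.

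Then the bacteria arrive. The cell captures them within minutes and acidifies them, so it should be fluorescent by 90 minutes, too soon for recruited monocytes to become resident-like cells. Next comes warm collagenase, and I wonder whether an activated cell might die or stay stuck in the tissue, since beads correct for counting volume but not for extraction. However, both genotypes get the same brief challenge and digestion. Recovery would have to be selectively 40% worse in mutants, twice, and nothing described suggests the injury or fibrosis that would make this likely. CLEC4F staining of unchallenged liver sections would establish whether the deficit precedes the challenge.

I would read the result as hepatocyte RXRα loss indirectly reducing the Kupffer cell pool. Because total and phagocytosing counts fall together, the fraction taking up bacteria is about unchanged, so there are fewer Kupffer cells, with no sign from these counts that the remaining ones are defective.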